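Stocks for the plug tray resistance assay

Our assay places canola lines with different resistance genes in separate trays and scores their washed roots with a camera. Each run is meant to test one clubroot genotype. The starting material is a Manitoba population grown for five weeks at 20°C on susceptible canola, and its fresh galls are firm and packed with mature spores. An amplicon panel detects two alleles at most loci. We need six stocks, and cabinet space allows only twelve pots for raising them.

1. Allocate one infected host cell to each pot. Single spores would probably yield only a stock or two, whereas most cells establish. Despite containing thousands of spores, a cell usually gives a nearly pure isolate.
2. Free the cells by gently shaking chopped gall in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes, in the dark at room temperature.
3. Choose sharply outlined, unbroken cells under an inverted microscope. Internal boundaries indicate several cells and possibly several genotypes.
4. Move each through clean water drops until no loose spores appear, since these could reintroduce the mixture.
5. Release its spores by about 12 minutes of gentle vortexing with small beads in 100 µL of water. Apply them to three six-day-old susceptible seedlings, and allow five weeks for galls to mature.
6. Screen every stock on the panel, because the method has limited testing and sometimes leaves mixtures. Confirm by sequencing purified spores alongside the parent at 40× or more, and require about 1% mixed SNPs or less.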